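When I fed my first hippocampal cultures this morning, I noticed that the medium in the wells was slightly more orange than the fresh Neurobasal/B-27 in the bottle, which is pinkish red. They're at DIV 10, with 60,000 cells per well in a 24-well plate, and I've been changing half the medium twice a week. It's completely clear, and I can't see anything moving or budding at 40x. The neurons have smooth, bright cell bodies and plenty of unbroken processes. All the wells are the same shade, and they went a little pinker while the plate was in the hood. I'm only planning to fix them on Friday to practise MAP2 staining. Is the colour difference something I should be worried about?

No, that's normal, and your cultures sound healthy. The phenol red in the medium is slightly more orange at the pH it reaches in the CO2 incubator, and the cells add a little acid of their own. In room air, CO2 escapes and the medium turns pinker, which explains both the bottle and the change in the hood. Only cloudiness or a rapid turn to yellow would concern me.

Keep feeding as you are and fix on Friday. Warm 4% paraformaldehyde with 4% sucrose in PBS for 10 to 15 minutes works well for MAP2. Pipette gently down the wall and don't let the wells dry, as the processes lift easily.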